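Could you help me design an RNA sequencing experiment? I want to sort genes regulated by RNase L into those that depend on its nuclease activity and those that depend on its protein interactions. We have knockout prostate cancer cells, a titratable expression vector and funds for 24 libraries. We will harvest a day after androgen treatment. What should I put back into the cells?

The usual concern would be leftover endogenous enzyme, but your knockout disposes of that.

What concerns me is that the sorting requires removing one function while leaving its neighbors untouched. Parts of a protein influence one another, and any collateral loss gets booked to the function you meant to remove. In some enzymes that charge transfer RNA with isoleucine, disabling proofreading also slows the distant charging reaction. The reason is unknown, but the slowdown is easily mistaken for an effect of lost proofreading.

If you used only the standard nuclease-dead R667A, genes responding to any disturbed interaction would land in your nuclease-dependent list, inflating it. I can't predict how many.

R667A can fail to rescue even when cleavage appears dispensable. It does not suppress androgen signaling, whereas Y312A, inactivated at a single activator contact in another domain, suppresses it fully. I would therefore use empty vector, wild type, R667A, Y312A and residues 1–335, which retain the whole interaction domain. Four replicates each will take 20 libraries.

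Match protein levels first, and test ribosomal RNA cleavage in separate wells transfected with 2-5A. Provisionally call a gene cleavage-independent if any inactive variant restores it. Trust the fragment most, since Y312A might retain weak or selective cutting. Where all inactive variants fail, label the gene only a candidate for nuclease dependence.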